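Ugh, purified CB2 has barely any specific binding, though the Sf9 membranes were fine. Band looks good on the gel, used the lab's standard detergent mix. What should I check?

Most likely the detergent has unfolded the receptor, which a gel won't reveal. CB2 is fragile outside membranes and depends heavily on cholesteryl hemisuccinate (CHS) and bound ligand. The assay is the other main suspect.

The quickest way to narrow it down is to measure binding in membranes, cleared extract, flow-through and eluate, normalised to receptor by western blot. Loss at extraction suggests the detergent or assay, while later loss suggests lipid stripping.

1. Find out what's in the standard mix. Fos-choline, OG, LDAO or a lack of CHS would all worry me. Extract fresh membranes in 1% DDM/0.2% CHS and purify in 0.05%/0.01%, with 1% LMNG/0.1% CHS extraction alongside (0.01%/0.001% afterwards). DDM/CHAPS/CHS is also an established mix for CB2, so if that's yours, look harder at the next points.
2. Check that the assay works in detergent. Soluble receptor can pass through the filters used for membranes, and cannabinoids partition into micelles, lowering free ligand and raising background. Try small gel filtration spin columns or capture on affinity beads, with low-binding tubes, 0.1% fatty acid free BSA and a detergent-only blank. Low total counts suggest lost or inactive receptor, while high nonspecific counts suggest micelles are masking the signal.
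3. Consider the ligand. If you purified without one, add about 10 µM CP55,940 or SR144528 before extraction and keep it present. If you used one, carryover may be blocking the radioligand, so wash it out on resin just before assaying and allow longer to equilibrate.
4. If binding fades during purification, keep CHS and 10 to 20% glycerol in every buffer, shorten the washes and finish within a day at 4 °C. Run SEC to check for aggregation.

If detergent binding remains unconvincing, reconstitute freshly purified receptor into nanodiscs or liposomes containing POPC, POPG and CHS, and assay there. Start from new membranes, since unfolded CB2 rarely recovers. Sf9 cells also make some misfolded receptor, so judge conditions by binding per milligram.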